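Reading hastily, I'd take two correlated genes in normalised RNA sequencing data to be regulated together. Yet normalisation assumes that every gene's count grows in proportion to total reads. Two genes that depart from this in the same way can correlate through sequencing depth alone.

My other reading concerned the calcium dye Fura-2, reported as one signal over another. When the signals fade unequally, the ratio slides, and a downward slide makes cells seem to recover faster. In each case the divisor fails to behave as promised, and the finished number doesn't show it.

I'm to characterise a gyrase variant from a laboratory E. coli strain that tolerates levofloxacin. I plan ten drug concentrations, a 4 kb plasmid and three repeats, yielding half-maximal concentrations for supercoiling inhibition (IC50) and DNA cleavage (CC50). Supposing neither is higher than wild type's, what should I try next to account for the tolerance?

Before turning to efflux, I should examine my own divisor. CC50 is read against each enzyme's maximum, and comparing sensitivities that way assumes the maxima are alike. If the variant's has shrunk, its weak response gets stretched to full size, and I could abandon the true explanation. Gyrase variants can indeed resist through collapsed cleavage while keeping a normal IC50 and an even lower CC50.

I need no drift correction or gene-by-gene model, just the heights from my gels. I'll confirm saturation, matched enzyme and DNA, and comparable activity without drug. Then I'll express linear product as a percentage of input and fit the rise above each enzyme's own baseline. The variant's rise divided by wild type's, with replicate uncertainty, is the number I lack. A marked loss would support biochemical resistance, and only a preserved plateau would let me call this enzyme sensitive.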